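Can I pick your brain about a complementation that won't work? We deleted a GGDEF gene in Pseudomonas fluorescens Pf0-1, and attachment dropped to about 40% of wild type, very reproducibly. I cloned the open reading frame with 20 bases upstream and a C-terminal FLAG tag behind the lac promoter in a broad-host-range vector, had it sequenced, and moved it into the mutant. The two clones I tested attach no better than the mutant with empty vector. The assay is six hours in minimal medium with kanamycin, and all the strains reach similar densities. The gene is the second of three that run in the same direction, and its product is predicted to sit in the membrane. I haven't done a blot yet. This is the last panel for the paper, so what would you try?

My best bet is that the construct isn't making enough working protein. Twenty upstream bases may give poor translation, especially if the gene is normally coupled to its neighbour, and lac can be weak in Pseudomonas. If the vector carries lacI, try 1 mM IPTG first. Otherwise, I'd rebuild with a strong ribosome binding site, both with and without FLAG, since the tag could interfere. Check the annotated start against homologues too, as a late start could remove the membrane anchor.

Next comes polarity on the third gene, particularly if the deletion is marked or out of frame. Check its transcript by RT-qPCR, and try supplying gene three alone and genes two and three together. Rescue by gene three alone would change the paper's conclusion. The other candidate is a secondary mutation, so test an independent deletion isolate.

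Do the blot before cloning, using whole cells grown under assay conditions and a FLAG-positive control. Warm samples in SDS buffer at 37°C for 30 minutes, because boiling can aggregate membrane proteins. No band suggests expression or stability, while a good band points towards the tag or the mutant itself.

If plasmids still fail, use mini-Tn7 with the operon's own promoter, or restore the gene at its native locus. Restoration excludes secondary mutations, though you'd still need the polarity check.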